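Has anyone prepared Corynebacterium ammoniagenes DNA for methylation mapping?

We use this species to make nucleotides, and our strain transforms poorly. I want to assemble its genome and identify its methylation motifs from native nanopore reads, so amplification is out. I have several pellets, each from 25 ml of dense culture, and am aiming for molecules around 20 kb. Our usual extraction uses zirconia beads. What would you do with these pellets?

I would spend two of them testing Zymolyase plus detergents. Zirconia beads preserve methylation, but they can chop DNA well below your assembly target, and corynebacterial envelopes may shrug off detergent by itself.

The combination can free roughly 20 kb DNA from the related C. glutamicum. That sounds odd for a yeast glucanase, but commercial Zymolyase also has protease activity, which might weaken the envelope. That explanation remains a hypothesis, and I can't promise the method transfers to your species.

For each pellet, make 2 ml of solution with SDS, Triton X-100 and Tween-80 at 2% apiece, DTT at 5 mM, NaCl at 250 mM, EDTA at 2 mM and RNase A at 1 mg/ml. Give just one tube 30 units of Zymolyase 100T. Warm both suspensions to 50°C for 30 minutes before a 3-hour incubation at 37°C. Clean up with phenol:chloroform:isoamyl alcohol followed by isopropanol, handling everything gently with wide-bore tips.

Process the remaining pellets only if the treated lysate becomes viscous, a fluorometer shows enough DNA and a gel confirms the length.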